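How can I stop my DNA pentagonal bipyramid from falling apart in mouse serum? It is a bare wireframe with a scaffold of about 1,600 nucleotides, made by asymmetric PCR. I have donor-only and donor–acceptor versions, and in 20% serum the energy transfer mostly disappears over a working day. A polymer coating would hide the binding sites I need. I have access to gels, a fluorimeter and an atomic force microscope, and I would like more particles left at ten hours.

Put phosphorothioate linkages into the scaffold by replacing 20% of the dNTPs with α-thio-dNTPs. Expect roughly half the particles to survive ten hours, compared with about a quarter otherwise.

Getting that share right matters most. The benefit peaks around 15–20%, and 10% does little. It is tempting to go as high as the enzyme allows, but folding deteriorates by 35%. A 50% reaction still makes plenty of scaffold, yet its particles misfold and are readily degraded. Weaker base pairing may be responsible, though that is unproven.

1. For each of the four bases, mix 160 µM normal dNTP with 40 µM α-thio-dNTP. The 20% refers to this mixture, and actual incorporation may differ.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Gel-purify the single strand. Plan on roughly 0.3–0.8 pmol per 50 µL, and pool enough reactions.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. Do not rely on a larger staple excess to fix an over-modified scaffold.
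4. Examine the product beside an unmodified control, both on a gel and with your microscope. If you see more unfolded scaffold, reduce the thio share.
5. Incubate both labelled versions in serum and calculate E = 1 − I_DA/I_D, where I_DA and I_D are the donor intensities with and without acceptor. Add DNase at the end to obtain E_digested. Estimate the intact fraction as (E − E_digested)/(E_initial − E_digested).

The optimum comes from limited evidence on a single shape. For your design, run 0, 10, 15, 20 and 35% in the same serum lot, and pick by folding and survival, whichever gives the most PCR product. Remember that FRET only sees damage near the dyes, and that these expectations may not hold in a living mouse.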